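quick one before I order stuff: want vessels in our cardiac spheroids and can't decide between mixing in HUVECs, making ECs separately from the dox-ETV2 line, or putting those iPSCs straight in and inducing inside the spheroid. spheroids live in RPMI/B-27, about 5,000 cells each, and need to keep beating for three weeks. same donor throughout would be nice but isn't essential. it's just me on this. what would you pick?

I'd make the ECs separately from the dox-ETV2 line and mix them in. You already have the line, you can check purity and control the ratio, and you can match donors if your cardiomyocytes share its background. Make one big batch, bead-purify on CD31 or CD144 if it's below about 90%, and freeze aliquots so you aren't synchronizing two differentiations on your own.

For ETV2-only induction, give near-confluent iPSCs 1 µg/mL dox daily for three days in plain DMEM/F12. Don't order Advanced DMEM/F12 for this, since it contains insulin and gives lower purity. Cell numbers fall during induction, so expand afterwards on collagen IV in endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2.

Start with 4,000 cardiomyocytes and 1,000 ECs per well in round-bottom, ultra-low-attachment 96-well plates. If you can get cardiac fibroblasts, try 3,500 cardiomyocytes, 750 ECs and 750 fibroblasts, since stromal support helps networks last. Spin at 200 g for three minutes and leave them for 48 hours. They should be beating within a week.

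The main risk is losing the ECs in plain RPMI/B-27. Use B-27 with insulin, which is fine after induction, add 50 ng/mL VEGF-A and 5 ng/mL FGF2, and change half the medium every two days. In the first plate, compare that with a 1:1 mix of your medium and EGM-2, and include spheroids without ECs as a beating control. Check beating and whole-mount CD31 on days 7, 14 and 21. Expect capillary-like cords, perhaps with small lumens, but no perfusion.

HUVECs are the better choice if your ETV2 differentiation isn't reliable yet or you need a pilot next week. Use them by passage 5 at the same ratio, though they also need growth factors and often regress over three weeks. I'd leave induction inside the spheroid unless co-development is the question, because cells that escape induction can overgrow, and dox can affect cardiomyocyte mitochondria.

So order the plates, the induction and expansion media, collagen IV, VEGF-A, FGF2, EGM-2, selection beads, a CD31 antibody and ideally the fibroblasts. Before building spheroids, keep some ECs off dox in your supplemented spheroid medium for a week. If they survive and stay CD31 positive, go ahead. If they don't, try the EGM-2 mix or a longer maturation before switching to HUVECs.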